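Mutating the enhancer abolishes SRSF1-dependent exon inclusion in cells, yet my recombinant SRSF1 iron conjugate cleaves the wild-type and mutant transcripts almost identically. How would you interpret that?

My best bet is that the conjugate is binding without the selectivity SRSF1 has in cells, so the result doesn't yet argue against direct enhancer recognition. Tethered cleavage reports proximity, and sites with quite different affinities look alike once both are occupied.

I would consider these explanations, in order:

1. Binding is saturated or nonspecific. Titrate conjugate from about 10 nM to 1 µM against 5 to 10 nM RNA in 150 mM KCl, with and without 50 µg/ml tRNA. Enhancer cuts appearing earlier on wild type would reveal the hidden preference. If your protein is full length and bacterially expressed, its unphosphorylated RS domain is particularly sticky, so phosphorylate it with SRPK1 or use just the two RRMs.

2. The cuts don't report the bound protein. Compare with free Fe-EDTA, and compete with excess unlabelled SRSF1. A pattern that matches free reagent and resists competition is background, calling for further cleanup of the conjugate. If labelling has weakened binding, or the probe faces away from the RNA, move the cysteine.

3. Selectivity requires other proteins. SRSF1 can cooperate with U1 snRNP and compete with repressors, and your mutation may even have created an hnRNP A1 silencer. Pull down both RNAs from nuclear extract and blot for SRSF1 and hnRNP A1. Also test two unrelated enhancer mutations in the minigene, since both are unlikely to create silencers. If you probe with purified components, try adding 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, starting at 0.1 µM RNA and about 1 µM conjugate. Extract can sharpen the signal, probably because its proteins occupy weak sites. It may not help SRSF1, so compare both RNAs with and without it.

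4. SRSF1 binds both RNAs but activates only one. The mutation could disrupt another activator's site or a later assembly step. This becomes attractive if binding remains equal in extract.

Start with the titration and Fe-EDTA control, alongside gel shifts of labelled and unlabelled protein on 20 to 30 nt wild-type and mutant enhancers. Discrimination on short RNAs alone would suggest that neighbouring sites mask the difference.

If things remain ambiguous, compare both minigenes by CLIP-qPCR and tether MS2-SRSF1 at the mutant enhancer. Reduced occupancy together with rescued inclusion would strongly support failed recruitment.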